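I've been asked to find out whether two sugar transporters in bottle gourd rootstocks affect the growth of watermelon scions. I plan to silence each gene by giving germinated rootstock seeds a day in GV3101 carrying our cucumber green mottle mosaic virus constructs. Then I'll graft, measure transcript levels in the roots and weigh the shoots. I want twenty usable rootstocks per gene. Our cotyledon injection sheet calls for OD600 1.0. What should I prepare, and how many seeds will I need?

The number on that sheet would cost me most of my rootstocks. Bottle gourd soaked this way silences far better in a thinner suspension: a phytoene desaturase (PDS) marker bleaches roughly nine seedlings in ten at OD600 0.4, and only about one in four at 1.0. Getting twenty silenced plants therefore means raising around 23 seedlings at the lower density, or around 80 at the higher, before allowing for failed grafts.

I'll resuspend each culture in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone. Seeds with 1–4 cm radicles will go into 9 cm dishes with about 40 ml, radicles partly uncovered, for 24 hours in darkness at 20–23°C. Then I'll blot and sow them, with PDS and empty-vector controls alongside.

Bleached leaves won't tell me how far my transporters are knocked down in roots, so the transcript measurements stay in. A different vector or soak length would call for a fresh PDS comparison of densities, but I'm changing neither. I'll soak 35 seeds per construct at 0.4.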